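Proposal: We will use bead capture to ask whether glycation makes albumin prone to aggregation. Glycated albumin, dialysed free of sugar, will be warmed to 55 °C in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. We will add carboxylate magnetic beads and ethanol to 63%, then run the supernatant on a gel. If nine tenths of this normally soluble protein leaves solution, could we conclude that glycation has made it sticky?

Review: Continued glycation during the assay would be the obvious objection, but dialysis removes the free sugar. My concern is the unstated baseline, which comes from the behaviour of a folded protein although the assay uses an unfolded one. When a procedure changes both a molecule's structure and its solvent, the properties that ordinarily keep it dissolved may no longer decide where it goes.

The authors assume that ordinary albumin would stay in the liquid, presumably because it tolerates ethanol when native and, coated in SDS, is negative like the beads. But ethanol probably aggregates the denatured chains onto the beads while loosening the detergent, with the concentrated buffer screening the remaining charge. Glycation would get the credit for capture that happens anyway.

These are the conditions of SP3 protein cleanup, which leaves under 10% of even pure, untreated albumin unbound in this pH 6.0 buffer. The proposed result would therefore say nothing about glycation. The authors can establish their baseline by mixing 200 µg of untreated albumin in 200 µl with 40 µl of beads at 50 µg/µl for five minutes, shaking with 400 µl of absolute ethanol for five more, and comparing the supernatant with input dilutions on a gel. Aggregation needs a separate assay under native conditions. I would keep the beads for preparing both albumins for digestion, loading them directly at pH 6.0 and expecting roughly 90% capture or better from the control.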